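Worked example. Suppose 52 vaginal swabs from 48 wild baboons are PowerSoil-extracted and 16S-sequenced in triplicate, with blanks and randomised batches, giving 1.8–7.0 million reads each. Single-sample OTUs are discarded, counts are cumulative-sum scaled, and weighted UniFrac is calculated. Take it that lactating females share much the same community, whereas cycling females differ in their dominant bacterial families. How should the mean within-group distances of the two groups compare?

I begin with what weighted UniFrac responds to, which is the difference between two samples in the share of reads beneath each branch of the tree, weighted by branch length. Two females with the same abundant lineages will be close together. Two dominated by different families will have a large share of their reads on separate, fairly long branches, and will be far apart. If reproductive state made no difference to variability, the two within-group means would be similar, even if the groups had different typical communities.

Could something else make lactating females look alike? If their swabs held very little bacterial DNA, shared reagent contaminants could give a uniform profile. However, contaminants would have to supply a substantial share of the reads to steer an abundance-weighted measure. The blanks should reveal that, and randomised batches keep processing from tracking reproductive state. Nothing given suggests contamination on that scale.

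Could the processing hide the variation among cycling females? Discarding single-sample OTUs would matter if each female's dominant organisms were unique to her, but dominant vaginal taxa usually recur in other animals, at least at low abundance, and millions of reads make them easy to detect. The filter should mostly remove rare sequences carrying little weight. Cumulative-sum scaling applies one factor to each sample and so preserves its proportions. If the software also log-transforms the counts, dominance will be softened, which would probably narrow the contrast without reversing it. The roughly fourfold range in depth matters little at this coverage.

I expect cycling females to have the larger mean within-group weighted UniFrac distance, and lactating females the smaller. On an ordination, the lactating samples should form a tight cluster while the cycling samples spread out according to their dominant families. The information given fixes that direction, though not the size of the gap.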